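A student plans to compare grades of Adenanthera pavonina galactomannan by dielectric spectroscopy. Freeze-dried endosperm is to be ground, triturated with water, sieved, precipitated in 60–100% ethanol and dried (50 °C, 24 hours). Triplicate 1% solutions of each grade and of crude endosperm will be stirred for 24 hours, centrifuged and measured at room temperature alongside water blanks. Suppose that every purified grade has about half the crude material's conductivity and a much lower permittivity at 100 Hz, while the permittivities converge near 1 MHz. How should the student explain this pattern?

The pattern is best explained by purification removing mobile ions and other charged impurities.

Galactomannan is essentially neutral, so the conductivity comes mainly from accompanying salts, organic acids and proteins. Much of this material is removed by sieving or stays in the liquid when the polymer precipitates. Halving the conductivity suggests roughly half the mobile ion content, after subtracting the water blank.

At 100 Hz, ions have time to accumulate at the electrodes. This electrode polarisation produces a very large apparent permittivity, which falls steeply as conductivity decreases. Near 1 MHz, the field reverses too quickly for that build-up, and the response is dominated by water. Since every sample is about 99% water, the values converge at roughly 80.

Chemical alteration of the polymer is not a realistic explanation. Ethanol precipitates it by reducing its solubility, and drying at 50 °C is too mild to break glycosidic bonds or change charge appreciably. The purified grades simply carry less ionic contamination than the crude endosperm.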